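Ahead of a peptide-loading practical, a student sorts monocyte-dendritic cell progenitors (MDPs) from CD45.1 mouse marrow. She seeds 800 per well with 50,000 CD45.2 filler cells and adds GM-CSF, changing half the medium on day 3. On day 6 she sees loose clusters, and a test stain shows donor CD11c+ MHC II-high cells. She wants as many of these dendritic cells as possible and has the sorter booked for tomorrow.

**1. When is a one-week harvest too early?**

It is too early when cultures start from slow progenitors such as granulocyte-monocyte progenitors. Their dendritic cells peak after the second week, so they need a three-week plan.

**2. Does that apply to her wells?**

No. She seeded MDPs, whose dendritic cells peak by about day 7. Waiting two more weeks would take her past the peak.

**3. What should she do tomorrow?**

She should keep the booking, gently pipette off the floating and loosely attached cells, and sort live CD45.1+ CD11c+ MHC II-high cells.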